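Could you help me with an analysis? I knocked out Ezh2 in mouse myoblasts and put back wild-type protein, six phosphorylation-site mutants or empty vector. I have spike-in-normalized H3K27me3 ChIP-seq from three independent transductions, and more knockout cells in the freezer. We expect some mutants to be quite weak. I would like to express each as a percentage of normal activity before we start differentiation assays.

Your only candidate for zero is the one culture with no EZH2 protein. EZH1, which uses the same PRC2 partners, can rise after EZH2 knockout and fall again when either active or inactive EZH2 returns. Your empty-vector cells may therefore carry compensating methylation that your mutant lines lack. Subtracting it would understate their activity, especially for the weak ones.

Thaw the cells and repeat the panel with a catalytically dead rescue, using the mouse equivalent of human Y731F after checking isoform numbering. Sort for matched, near-endogenous expression, confirm every construct by western blot and co-immunoprecipitation, and blot EZH1 throughout.

With S as normalized signal over fixed target regions, calculate within each transduction:

Activity (%) = 100 × (S_mutant − S_dead)/(S_WT − S_dead).

Flag any unstable or non-assembling mutant and compare it with empty vector, since lingering EZH1 could pass for partial activity.

The evidence for this effect is correlative and comes from one human leukemia line, so score empty vector on the same scale. If it lands at zero in myoblasts, either baseline will do.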